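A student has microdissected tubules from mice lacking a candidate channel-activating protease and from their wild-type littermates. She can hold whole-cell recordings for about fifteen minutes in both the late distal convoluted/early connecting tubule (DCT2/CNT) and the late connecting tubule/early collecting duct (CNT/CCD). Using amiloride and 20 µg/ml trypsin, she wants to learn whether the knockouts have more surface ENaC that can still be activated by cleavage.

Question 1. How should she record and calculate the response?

Answer. She should read every cell at a fixed +3 minutes, normalize to its own baseline, and subtract the mean ratio of mock-treated cells read at the same time.

1. Add 2 µg/ml soybean trypsin inhibitor to all trypsin-free bath solutions to prevent premature activation.
2. Wash out and reapply 4 µM amiloride in two-minute cycles throughout, after confirming that washout is complete.
3. For each cycle, calculate ΔI as the current just before reapplication minus the blocked current.
4. Record two baseline cycles. The second, at −1 minute, is the reference.
5. At time zero, introduce trypsin in both solutions. Read at +3 minutes and continue cycling beyond 5 minutes.
6. Repeat the schedule with a mock exchange in separate cells for each segment and genotype.
7. Calculate R = ΔI(+3)/ΔI(−1), then subtract the mean R of the matching controls from each treated cell's R.

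Question 2. Why should she not wait for each response to level off?

Answer. There is usually no dependable plateau. The current peaks within about 3–5 minutes and then falls, probably through channel degradation, so late readings underestimate activation. CNT/CCD currents also rise without trypsin. This inflates a simple before-and-after ratio, especially if weak responders are given extra time. A fixed reading lets her subtract the rise expected over exactly that interval.

Question 3. How should she check and interpret the outcome?

Answer. She should overlay treated and mock time courses, looking for rapid activation distinct from slow drift. The timing comes from one laboratory and has not been tested against plateau readings, so she should check it in pilots and make any shift for all groups before collecting data. She should analyze the segments separately and report absolute currents, because small baselines make ratios noisy. Wild-type responses may be weak even when the assay works. The result describes trypsin-activatable current, not the fraction of incompletely cleaved channels.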